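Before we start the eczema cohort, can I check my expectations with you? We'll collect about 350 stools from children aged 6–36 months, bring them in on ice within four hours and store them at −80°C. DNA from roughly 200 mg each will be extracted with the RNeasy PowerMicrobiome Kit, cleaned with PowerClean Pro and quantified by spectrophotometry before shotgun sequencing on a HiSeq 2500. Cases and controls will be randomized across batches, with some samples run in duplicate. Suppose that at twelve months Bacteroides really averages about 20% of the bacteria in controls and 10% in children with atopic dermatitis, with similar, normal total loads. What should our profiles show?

My first thought is that this kit was designed for stool and gut material, so it relies on bead beating to open the cells and on inhibitor removal to cope with the matrix. Does a young child's stool fit those assumptions? At twelve months it is rich in bacteria, and 200 mg should give ample DNA. With normal loads, reagent contaminants and human reads should be far too scarce to erase a twofold difference.

The name makes me pause, because RNeasy PowerMicrobiome is sold for RNA. However, it captures total nucleic acid before the DNase step, so it works for DNA when that step is omitted, as I take your DNA protocol to intend. Carried-over RNA can inflate absorbance readings, so I would set library input by fluorometry, but that mainly affects library yield and has little bearing on the proportions of taxa.

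I also wonder about lysis, since these children may carry plenty of tough-walled bifidobacteria, whereas Bacteroides breaks open easily. Bead beating limits that bias without abolishing it. As a rough illustration, if Bacteroides were recovered 1.5 times as efficiently as everything else, 20% and 10% would read as 27% and 14%, which is still nearly twofold. To hide the contrast, recovery would have to differ about twofold between cases and controls, and I see no reason to expect that with identical handling and randomized batches.

I would expect your twelve-month profiles to show Bacteroides at about half the relative abundance in children with atopic dermatitis, in the neighbourhood of 10% versus 20%. The exact percentages may shift with extraction and the profiling software, and individual children will vary widely, but the difference in group means should come through with the workflow you describe.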